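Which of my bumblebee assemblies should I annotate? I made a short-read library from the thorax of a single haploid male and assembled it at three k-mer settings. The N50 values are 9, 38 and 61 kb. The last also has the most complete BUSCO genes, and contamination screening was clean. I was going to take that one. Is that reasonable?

Where a genome carries two differing alleles, short reads can assemble into a separate contig for each. At roughly 1% heterozygosity or more, a fragmented draft can therefore be far too long yet incomplete, and you would map reads back to look for depressed depth and heterozygosity.

Your DNA came from one haploid male, however. He has no second allele to separate, and SNP density should be near zero anyway. Choosing by contiguity, completeness and cleanliness is appropriate here, so go ahead and annotate the 61 kb assembly.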